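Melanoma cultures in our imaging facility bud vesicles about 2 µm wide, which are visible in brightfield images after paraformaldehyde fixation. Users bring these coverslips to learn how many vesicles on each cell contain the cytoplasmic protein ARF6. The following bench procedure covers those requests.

1. Record brightfield counts first, because these conditions come from macrophages and need checking in melanoma.
2. Incubate in PBS with 0.0015% SDS and 0.0006% Triton X-100 for 8 minutes at room temperature to admit antibodies. Routine doses risk stripping vesicles, which can detach at just 0.01% SDS plus 0.004% Triton.
3. Rinse once without agitation and stain without detergent, since the attachments stay fragile.
4. Divide final brightfield counts per cell by initial counts to estimate retention. Present stained counts as minimum values, because roughly half may be gone.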